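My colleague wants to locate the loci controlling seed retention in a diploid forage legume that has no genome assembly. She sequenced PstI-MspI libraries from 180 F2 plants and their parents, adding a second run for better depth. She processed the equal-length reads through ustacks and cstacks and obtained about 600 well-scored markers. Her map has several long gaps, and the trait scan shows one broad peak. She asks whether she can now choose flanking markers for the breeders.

Redo the merge across plants with ustacks before choosing any markers. A cstacks catalogue can omit most of the shared tags while reporting no error, and deeply sequenced tags are especially vulnerable. Her second run may therefore have cost her markers. Missing markers could broaden the peak or leave another trait locus undetected in a gap.

1. Take all consensus sequences from the existing ustacks results, and label each with its plant and locus number.
2. Write them into a single FASTQ, using the same high quality score throughout.
3. Run ustacks on that file with `-m 1`, as each entry stands for an entire locus. Begin with `-M 1` for closely related inbred parents, or `-M 2 -N 4` for more divergent ones.
4. Count different plants in each cluster, and keep tags present in half of them or more.
5. Search the retained tags against themselves with blastn, leaving one from each group that is at least 98% identical. Otherwise, the parental alleles can collect reads separately, making a heterozygote appear to be two homozygous loci. At a permissive presence threshold, this can hide half the SNPs.
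6. Map each plant's trimmed reads with Bowtie 2 and genotype with GATK, accepting calls supported by roughly eight reads or more.
7. Rebuild the map, repeat the scan, and then select flanking markers.

Improvement is not guaranteed, because experience with this method covers few species and older releases. She should check that the new tags include almost all the shared cstacks tags at comparable settings, and that their number rises and levels off across increasingly large read subsamples. If a looser presence filter yields fewer SNPs, allelic duplicates probably remain. If heterozygotes are excessive or genotypes conflict within a tag, she should try stricter mismatch and identity settings to separate paralogs.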